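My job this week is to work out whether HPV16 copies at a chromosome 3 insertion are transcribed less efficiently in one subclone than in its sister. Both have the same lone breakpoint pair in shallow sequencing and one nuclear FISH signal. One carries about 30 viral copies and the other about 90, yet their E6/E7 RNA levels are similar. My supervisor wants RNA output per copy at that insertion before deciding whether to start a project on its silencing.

The usual calculation divides E6/E7 RNA by total viral copies, but that assumes every copy sits at the mapped insertion. A silent, virus-only tandem array elsewhere could produce the whole threefold difference. Its two host junctions could go unsequenced, and its FISH signal could be faint or merged. Even matching flank amplification would not rule out a second array.

I therefore need the right denominator for each subclone, from the passages used for RNA. I will run virus-probed Southern blots, checking for episomes with a non-cutter. With a single cutter, virus-host repeats give junction bands and head-to-tail repeats give 7.9 kb. Total copies multiplied by the junction share of the signal estimates the copies in alternating repeats.

Next I will classify around a hundred virus-positive combed fibers using viral and flanking probes, including fibers with virus alone. The highest alternating counts should roughly match the blot estimate.

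For the numerator, I will compare fusion transcripts with total E6/E7 RNA to see whether this insertion explains expression. Only then can I say whether its output per copy has fallen.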